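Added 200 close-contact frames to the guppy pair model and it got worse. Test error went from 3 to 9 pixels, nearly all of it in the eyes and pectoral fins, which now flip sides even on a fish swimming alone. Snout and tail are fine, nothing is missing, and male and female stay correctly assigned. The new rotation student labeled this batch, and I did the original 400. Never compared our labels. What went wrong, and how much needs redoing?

Almost certainly, you and the student labeled left and right differently. One of you probably used the fish's own sides and the other the screen's, or a mirrored convention. That would teach the model contradictory answers for paired points, even on a lone fish, while sparing the midline and identities. At worst you should need to correct the eyes and fins in those 200 frames and retrain.

1. Confirm it by overlaying the human labels on about 20 frames from each batch, with fish facing various directions. Viewed from above, a fish heading up the screen has its left eye on screen left. Check your own batch too.
2. If the student's sides are always reversed, back up the labels and swap the paired points in that batch with a script.
3. If the reversal depends on heading or is erratic, correct only the affected fish. For overhead footage, the sign of the cross product between the tail-to-snout axis and the line from right eye to left eye will flag them. Repeat for the fins, and inspect sharply bent fish yourself. Even by hand, this should take only a few hours.
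4. If both batches agree, check whether mirror augmentation was switched on for this run without swapping the paired labels, which produces the same symptom. Turn it off or define the pairs, and no relabeling is needed. Retraining on your original 400 with the current settings will separate a settings problem from a batch problem.
5. Retrain from fresh pretrained weights or your old good model, then compare old and new on the same held-out frames, making sure their labels are corrected too. Expect around 3 pixels again on lone fish, and somewhat more during contact.

Keep the new frames, since close contact is where the model needs examples. Before the next batch, make a one-page labeling diagram and both label the same 20 frames to catch disagreements early.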